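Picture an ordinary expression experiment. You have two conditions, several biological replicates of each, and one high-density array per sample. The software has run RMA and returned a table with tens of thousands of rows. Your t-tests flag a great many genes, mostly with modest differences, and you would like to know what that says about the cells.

Those numbers began as fluorescence, and labeling, hybridization and scanning give each array a slightly different response. RMA normalizes probes and then summarizes them, yet the summaries can remain skewed by intensity, apparently more so when regulation is unbalanced. Skew among replicates hides true changes. Skew between conditions can manufacture most of your list.

An ordinary scatter plot conceals this, so draw M, the log2 difference, against A, the average. The cloud should lie along zero.

When it doesn't, find a globally rank-invariant set. Set aside controls, rank the N remaining rows within arrays, and throw out the (N − 5000)/4 with the greatest rank variance. Rank again and continue, four rounds altogether. Next, build a reference by averaging the middle half of each gene's values. For each array against that reference, fit M on A by lowess, span 0.25, through your 5,000 genes only. Subtract the curve from all genes, check flatness and test again.

You need many unchanged genes at all intensities, and you cannot recover a uniform global shift this way.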